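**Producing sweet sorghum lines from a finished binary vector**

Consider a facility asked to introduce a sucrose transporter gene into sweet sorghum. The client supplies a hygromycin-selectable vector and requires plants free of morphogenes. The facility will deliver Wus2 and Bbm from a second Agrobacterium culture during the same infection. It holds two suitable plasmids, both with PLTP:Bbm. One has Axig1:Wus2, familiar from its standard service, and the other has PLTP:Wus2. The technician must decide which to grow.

The correct choice is PLTP:Wus2, mixed at one part to nine parts of the client's culture. The desired plants descend from cells lacking morphogenes, so nearby cells must make enough WUS protein to stimulate them. This calls for a strong promoter. Success with weak Axig1 in a single vector shows only that it can stimulate the cell carrying it. Supplied separately, it may produce no transgenic plants. Because the promoter's role is probable but unproven, a facility can verify its choice by comparing morphogene-free events per embryo from both plasmids.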